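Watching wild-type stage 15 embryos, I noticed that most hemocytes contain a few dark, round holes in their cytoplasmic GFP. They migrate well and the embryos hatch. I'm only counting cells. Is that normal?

Yes, that's normal. The holes are almost certainly phagosomes containing apoptotic cells, which look dark because cytoplasmic GFP is excluded from them. Hemocytes clear a lot of corpses as they disperse, particularly along the nerve cord, so by stage 15 most carry a few. With good migration and hatching, you have no reason to run extra controls.

They only matter for your counts because they can make one cell look like several:

- If you count by hand, step through the z-stack and score each cell body once. Projections can merge neighbors, and a large vacuole can make a cell look like a ring or two crescents.
- If you count automatically, fill the holes after thresholding and before any watershed step (Process, Binary, Fill Holes in Fiji). Check a few embryos against manual counts to make sure cells aren't being split.
- Keep the stage, region and imaging depth the same between embryos, since hemocytes are moving from the midline into lateral rows around this time.

If touching cells become hard to separate, a red nuclear marker such as UAS-RedStinger makes counting easier, but cytoplasmic GFP is usually enough.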